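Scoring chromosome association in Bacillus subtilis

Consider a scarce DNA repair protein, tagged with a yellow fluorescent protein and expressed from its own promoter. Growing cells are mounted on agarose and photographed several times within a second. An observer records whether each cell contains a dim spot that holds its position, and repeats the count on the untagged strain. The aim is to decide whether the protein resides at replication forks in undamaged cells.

The untagged count measures only autofluorescence and noise. It misses spots made by the unbound tag, which may look immobile in nearly a third of cells. That estimate comes from E. coli and is not a consistent finding across laboratories, so determine the value for your own organism and microscope.

The essential reference is a strain carrying the tag alone under the target's transcription and translation signals. Check that its brightness and growth resemble those of the fusion. Score stable and transient spots separately in independent experiments. If f and b are the stable-spot fractions for the fusion and the reference, then (f − b)/(1 − b) approximates the fraction with specific spots, provided the two kinds arise independently. A gap of a few percentage points is unconvincing.

Next, image washed stationary-phase cells held in salts, confirming that they do not grow. Fork association requires the growing fusion to exceed this control as well. Finally, find the lowest copy number at which tagged replisome subunits rise above background. Without an excess, report no binding detected at that limit.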